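Can a buffer hide a drug's effect? Biologists who rebuild the cell's cargo-packaging machinery in a tube usually work in concentrated acetate. Acetate happens to bind the same protein pocket as the weak drug 4-phenylbutyrate, so it may compete and make the drug look feebler than it is. An ingredient chosen only to keep a system comfortable can join in its chemistry.

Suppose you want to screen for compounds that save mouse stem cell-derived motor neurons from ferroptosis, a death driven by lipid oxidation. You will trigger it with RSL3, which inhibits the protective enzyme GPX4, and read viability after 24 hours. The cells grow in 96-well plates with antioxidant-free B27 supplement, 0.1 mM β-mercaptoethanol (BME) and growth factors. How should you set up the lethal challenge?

Here too, an inherited recipe contains something far more plentiful than the drug, and sheer numbers can turn a slight reactivity into a large effect. BME stands where acetate stood, outnumbering a 10 nM dose of RSL3 ten thousand times.

No shared pocket is implied. BME helps cells obtain cysteine, which seems irrelevant to a drug acting further downstream. Nevertheless, it can protect these neurons from RSL3, perhaps by scavenging radicals. Your screen could have little death left to prevent, and useful compounds would be missed.

Laboratories report mixed results, so begin with a pilot. Split one batch of neurons into media with and without BME, checking that they tolerate its absence. Exchange the medium fully, and keep BME out of the drug dilutions for the BME-free wells. Test twofold RSL3 steps from about 2 µM to below 1 nM, and confirm that 1 µM ferrostatin-1, a ferroptosis blocker, prevents the killing. Then screen without BME, at a dose taken from the BME-free curve.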